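How long must you wait before "nothing happened" means anything? In thick spinal slices at room temperature, ZD7288 needs up to about ninety minutes to block its target current, probably partly through slow penetration. Brief exposures make dependent neurons seem unaffected.

In fly S2 cells, MG132 halts division midway only if given 30–60 minutes ahead, probably because it enters slowly. The last-minute dosing that works in some human cells appears useless. Both errors come from using a faster system's clock.

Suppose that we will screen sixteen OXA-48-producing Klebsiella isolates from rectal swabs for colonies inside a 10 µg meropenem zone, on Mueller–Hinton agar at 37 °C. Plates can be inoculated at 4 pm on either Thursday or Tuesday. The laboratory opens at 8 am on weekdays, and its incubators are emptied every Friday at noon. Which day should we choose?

Thursday caps observation at 20 hours, and any cap converts slower responses into apparent failures.

| Part | Slice | Fly cells | Plate |
|---|---|---|---|
| Awaited event | Block | Arrest | Inner colonies |
| Source of timing | Thin, warm slices | Human cells | Routine lawns |
| False verdict | Current unnecessary | Drug ineffective | No survivors |

The match is one of logic only. In the first two cases we wait for a drug to act, whereas here we wait for growth despite a drug, so its decay needs controlling.

Choose Tuesday. In OXA-48-like producers, a zone can be empty at 20 hours and hold colonies by 40, so Thursday's clear plates would remain undetermined. Measure and photograph on Wednesday between 10 am and noon, reincubate, and compare with the photographs at 8 am on Thursday. Keep a susceptible control and a disk of 10 µg meropenem plus 5 µg avibactam for the same 40 hours, and check that their zones stay empty. Only then score a clear meropenem zone as screen-negative.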